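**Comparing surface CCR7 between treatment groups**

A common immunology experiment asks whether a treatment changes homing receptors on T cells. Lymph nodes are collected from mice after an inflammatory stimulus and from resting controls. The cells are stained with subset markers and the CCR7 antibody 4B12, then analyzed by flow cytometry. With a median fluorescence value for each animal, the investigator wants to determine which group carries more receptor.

The fluorescence arises from antibody binding, which depends on both the number of receptors and their accessibility. Cells leave the tissue carrying bound chemokine, and CCL19 in particular reduces 4B12 binding. Cells from ligand-rich nodes can therefore look dim without having lost or internalized CCR7. The essential precaution is to compare staining with and without ligand removal.

1. Keep fresh suspensions cold, because warmth permits ligand release and receptor recycling.
2. Run a pilot, since the evidence is narrow and laboratories disagree. Load control cells with CCL19 on ice and confirm dimming. Try acid exposures of about 15–60 seconds. Choose the shortest that restores staining while preserving viability, lineage markers and the signal on unloaded cells.
3. Divide every animal's cells into acid and mock aliquots, each with a fluorescence-minus-one control.
4. Before adding antibodies, resuspend the acid aliquot in ice-cold 0.2 M acetic acid with 0.5 M NaCl for the chosen time. Use neutral buffer for the mock.
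5. Immediately add excess cold buffered medium and wash twice.
6. Stain everything identically with a viability dye, in the cold if the signal permits.
7. Within matched subsets, subtract background from median fluorescence to obtain S. Calculate 1 − S(mock)/S(acid) as a rough masked fraction for each animal. Report both signals and test whether washing alters the group difference.

When the dim group rises to meet washed controls, report reduced staining consistent with receptor occupancy. When the groups converge because controls fall, suspect acid injury. When a gap survives, examine permeabilized staining and mRNA, since stripping cannot expose internalized receptor and several mechanisms may coexist.

Confirm the cause by measuring ligand or removing its source. Any claim about retention also needs cell counts in nodes and target tissue, or an egress measurement. Test other clones by cold ligand loading, and omit stripping if their binding is unaffected.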